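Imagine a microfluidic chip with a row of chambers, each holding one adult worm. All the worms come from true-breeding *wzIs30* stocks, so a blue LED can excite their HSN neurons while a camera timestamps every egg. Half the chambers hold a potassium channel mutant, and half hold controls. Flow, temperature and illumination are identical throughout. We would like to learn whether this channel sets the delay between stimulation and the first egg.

The chip equalizes the surroundings, but it cannot equalize the neurons. Two copies of *wzIs30* make HSNs develop abnormally in some animals. If the mutant is more vulnerable, a longer delay could reflect damage that the controls never subtract. So load heterozygotes, which still respond readily. For each genotype, mate transgene-homozygous males to otherwise identical hermaphrodites without the transgene, and take the fluorescent daughters. Nobody has put a firm number on the damage, so inspect HSNs by YFP in both groups. Abnormalities that persist prevent a purely signaling explanation.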